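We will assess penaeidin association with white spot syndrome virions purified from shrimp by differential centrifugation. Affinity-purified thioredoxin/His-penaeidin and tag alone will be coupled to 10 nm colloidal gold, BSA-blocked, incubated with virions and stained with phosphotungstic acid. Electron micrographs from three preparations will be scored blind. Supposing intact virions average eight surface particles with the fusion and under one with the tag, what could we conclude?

Colloidal gold adsorbs readily to proteins, so particles on a virion could reflect a sticky label. Here, however, the tag-only conjugate has the same gold, the same BSA block and the same fusion partner, and it meets the same virion preparations. If the label stuck regardless of its cargo, both conjugates would decorate the virions. A control average below one particle puts that background at less than an eighth of the fusion signal, far too little to explain it.

We would therefore conclude that the fusion associates with the surface of intact white spot syndrome virions, and that the association depends on its penaeidin portion. Since the virions are intact, this points to a binding site accessible on the envelope. We will report the distribution of particles per virion and the mean for each conjugate in each of the three preparations, treating preparations as the replicates. Gold counts will serve as a relative measure of binding, with identification of the binding partner and any effect on infection left to separate experiments.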